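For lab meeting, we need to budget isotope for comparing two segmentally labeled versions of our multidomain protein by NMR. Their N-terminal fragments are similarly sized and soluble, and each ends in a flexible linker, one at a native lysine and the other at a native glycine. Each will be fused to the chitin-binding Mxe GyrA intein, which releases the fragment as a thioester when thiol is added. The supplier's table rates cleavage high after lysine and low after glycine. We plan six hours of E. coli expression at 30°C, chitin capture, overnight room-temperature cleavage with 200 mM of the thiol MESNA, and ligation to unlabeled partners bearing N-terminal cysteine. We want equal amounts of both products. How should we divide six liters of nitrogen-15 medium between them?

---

The quantity to equalize is ligated product per liter. It depends on how much fusion is made, how much reaches the chitin intact, how much is cleaved, and how much of the released fragment remains a thioester long enough to ligate. The supplier's rating describes only cleavage, so giving glycine most of the medium assumes that the other steps are equal.

Similar size and solubility give no reason to expect different expression or capture. Both junctions are flexible, so steric obstruction is also a poor basis for an unequal split.

Survival of the precursor is less certain. Thiol cleavage requires the intein to shift the junction from an amide to a thioester, and that same intermediate can be attacked by water or cellular thiols. A residue that favors cleavage on the column may therefore favor it during six hours at 30°C. Any fragment released in the cell has consumed isotope but has no chitin tag, and is lost in the flow-through. Lysine could show excellent cleavage of a much depleted precursor.

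Meanwhile, a low rating describes a rate under particular conditions. Overnight treatment with 200 mM MESNA at room temperature is fairly forcing, and may let glycine catch up while lysine has nothing left to gain. The later chemistry leans the same way. Glycine thioesters are known to be among the fastest to ligate, whereas a terminal lysine can attack its own thioester to form an unreactive lactam, although protonation of the amine limits this near neutral pH.

These effects could cancel or reverse the tabulated advantage, though findings on this vary from one laboratory to another. It is fairly clear that the table cannot justify extra medium for glycine, but premature loss of the lysine fragment remains a risk whose size cannot be calculated from these facts.

The budget should show three liters each, with the isotope held until small unlabeled cultures, grown in the same medium on the same schedule, have been carried through ligation. The final volumes should be inversely proportional to product recovered per liter, even if that gives lysine the larger share.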